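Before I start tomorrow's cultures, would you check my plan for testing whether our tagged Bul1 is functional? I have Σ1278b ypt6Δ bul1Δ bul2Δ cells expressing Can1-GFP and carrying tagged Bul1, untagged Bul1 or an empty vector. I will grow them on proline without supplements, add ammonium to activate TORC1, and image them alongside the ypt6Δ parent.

Run the ordinary rescue comparison, just as you propose. Proline can conceal adaptor requirements when the trigger is cycloheximide, which then internalises Can1 without Art1 or Bul1/2. Your trigger is ammonium, which works through Bul1/2, and ypt6Δ keeps internalised Can1 from returning.

For every strain, calculate mean membrane intensity over mean internal intensity, with and without ammonium. Check that the ratio declines in the parent and with untagged Bul1, while remaining high with empty vector. If tagged Bul1 matches untagged, it is functional in this assay.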